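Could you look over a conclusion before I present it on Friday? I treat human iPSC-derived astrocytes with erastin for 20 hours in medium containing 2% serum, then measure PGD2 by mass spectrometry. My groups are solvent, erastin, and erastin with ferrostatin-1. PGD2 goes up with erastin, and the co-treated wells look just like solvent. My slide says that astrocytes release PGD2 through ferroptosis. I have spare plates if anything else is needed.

For Friday, say that PGD2 rose with erastin and stayed at untreated levels with co-treatment, and that suppression of basal production has not been excluded. Ferrostatin-1 can reduce prostaglandin output from healthy cells. If it halved output everywhere while erastin doubled it, you would see an apparently perfect rescue with the doubling untouched.

Use the spare plates to find out whether astrocytes behave this way. Repeat your three groups alongside ferrostatin-1 alone and medium without cells, keeping serum and timing equal and recording cell numbers and death. Make sure the ferrostatin-only wells are quantifiable.

Then compare erastin/solvent with co-treatment/ferrostatin-only, using the interaction in a two-way ANOVA on log PGD2. Show concentrations and confidence intervals. A second ratio near one and clearly below the first supports your interpretation, whereas similar ratios leave it open.

Use the word "release" only if erastin wells exceed both solvent and cell-free wells, because dying cells stop clearing the oxylipins in serum. Afterward, corroborate with RSL3 and with FSP1 overexpression, including uninduced overexpressing cells.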